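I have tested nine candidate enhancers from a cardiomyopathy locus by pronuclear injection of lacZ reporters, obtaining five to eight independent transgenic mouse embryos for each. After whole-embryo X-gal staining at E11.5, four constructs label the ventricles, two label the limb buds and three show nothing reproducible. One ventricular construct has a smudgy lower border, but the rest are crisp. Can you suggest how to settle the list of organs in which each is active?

Section embryos from all nine constructs, starting with the four ventricular ones. Cutting only the smudgy one is insufficient, because a crisp heart pattern can accompany unnoticed liver activity. The liver's blood colour and position just below the heart probably explain this, although that is untested.

Above all, keep xylene out of processing, as it can dissolve your signal, and warn the histology core. After photography, take fixed embryos from 70% ethanol through 80%, 95% and 100% three times, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, allowing 20 minutes per change.

Collect 5 µm sections across heart and liver. Find the blue without counterstain, then identify cells with haematoxylin and eosin. Look for intracellular liver staining on at least two sections, including in sinusoidal erythroblasts. Use a nontransgenic comparison and check that earlier staining persisted.

Your insertions are random, so each domain needs three concordant independent embryos. Give positive/scorable counts and the method used. Finding liver activity leaves the ventricular calls valid, and the limb calls can rest on your photographs.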